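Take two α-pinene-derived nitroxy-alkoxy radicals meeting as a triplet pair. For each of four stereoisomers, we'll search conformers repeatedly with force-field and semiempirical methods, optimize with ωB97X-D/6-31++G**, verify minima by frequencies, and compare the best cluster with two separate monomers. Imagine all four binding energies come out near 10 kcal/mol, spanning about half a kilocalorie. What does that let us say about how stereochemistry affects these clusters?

Force fields, semiempirical methods and ωB97X-D were parameterized largely on ordinary closed-shell molecules, and they rely on conventional bonding and a single dominant electron configuration. A radical pair could violate this, but the triplet has one unpaired electron localized on each alkoxy oxygen and is well described by one unrestricted determinant. Its binding comes mainly from dispersion and polar contacts, which this functional handles reasonably. The cheaper methods only supply candidate geometries.

Basis set superposition and functional error could shift the absolute binding by roughly 1 to 2 kcal/mol or somewhat more. However, stereoisomers share the same atoms and functional groups, so most of that error cancels between them. Missed conformers could contribute some tenths of a kilocalorie, enough to reorder the four. Concealing a large stereochemical effect would require errors of several kilocalories that happened to equalize all four values, which is unlikely after repeated searches.

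The result supports the conclusion that stereochemistry has little effect on the binding energy of these clusters: all four bind by about 10 kcal/mol, and any differences are probably around 1 kcal/mol or less. The half-kilocalorie spread is too small to rank them. This conclusion concerns binding, since reaction barriers and intersystem crossing rates were not calculated.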